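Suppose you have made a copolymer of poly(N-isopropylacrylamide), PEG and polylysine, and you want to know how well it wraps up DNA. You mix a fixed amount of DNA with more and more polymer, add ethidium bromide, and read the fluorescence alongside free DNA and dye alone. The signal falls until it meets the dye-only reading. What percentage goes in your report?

You cannot give one yet. These copolymers can dim ethidium by about a quarter with no DNA present, so the real floor may lie below dye alone, with accessible DNA making up the difference. At every polymer concentration, prepare an identically treated well containing polymer and dye but no DNA. Subtract its reading, P, from your sample, S. Subtract dye alone, B, from free DNA, D. Then report 100 × (S − P)/(D − B) as relative dye accessibility. That quarter rests on preliminary evidence, so let your own blanks set the correction.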